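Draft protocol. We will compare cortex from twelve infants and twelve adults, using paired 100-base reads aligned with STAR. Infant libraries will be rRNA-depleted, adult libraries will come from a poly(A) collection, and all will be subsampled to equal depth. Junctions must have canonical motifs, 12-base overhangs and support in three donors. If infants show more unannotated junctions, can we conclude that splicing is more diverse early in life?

Comments. The groups differ in how much repetitive sequence they give the software. A program that seeks the best score can explain a slightly imperfect sequence by joining pieces of two near-identical ones. Because those copies are fixed in the reference, the mistake returns in sample after sample.

Your infant libraries will retain more intronic RNA, and with it more repeats. They should therefore gain more false junctions, which you would credit to age.

STAR invents introns between nearby similar repeats, and these can satisfy all three of your criteria. In cortex, the affected share of spliced alignments is about five to eight times higher after rRNA depletion than after poly(A) selection. Amend the protocol as follows.

1. Run EASTR on every sample before counting junctions. It compares 100-base windows around the two splice sites and checks the genomic copy number of matching segments.
2. Remove alignments supporting flagged junctions, and screen the guide annotation too.
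3. Confirm that removals are mostly unannotated and score poorly in SpliceAI.
4. Report each group's flagged fraction, and recount distinct junctions.
5. Test any remaining excess in identically prepared libraries before attributing it to age.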